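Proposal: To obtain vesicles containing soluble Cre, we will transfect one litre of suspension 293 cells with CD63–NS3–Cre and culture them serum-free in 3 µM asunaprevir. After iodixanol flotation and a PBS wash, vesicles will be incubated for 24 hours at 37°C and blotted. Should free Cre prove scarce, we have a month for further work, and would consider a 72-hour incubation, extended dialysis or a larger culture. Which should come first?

Review: All three fallbacks preserve one assumption, that a step suppressed during production can be recovered in the finished material. A purified preparation may not sustain a reaction that cells do. If the reaction has stopped rather than slowed, extra time won't help, and scaling up just makes more unfinished product.

The step here is the release of Cre, and I expect the first blot to disappoint. Cargo loaded under asunaprevir stays almost entirely on its anchor, and extending incubation to 72 hours adds no appreciable cleavage. Dialysis is untested. Retained drug might contribute, but cleavage also stalls in vesicles never exposed to it, and the cause remains open. You could spend the month and wrongly decide that the construct is useless.

Try production without asunaprevir first, and preferably make it the primary plan. Cleavage appears slow enough for some intact fusion to enter forming vesicles and release Cre there, although the evidence is limited to blots of this cargo in one cell line. Harvest at 48 hours, isolate at 4°C and analyse without warming. Keep a small 3 µM culture to mark the fusion, and an unanchored Cre culture to measure passive loading. Judge success by free Cre per particle, confirming that it survives proteinase K unless detergent is added.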